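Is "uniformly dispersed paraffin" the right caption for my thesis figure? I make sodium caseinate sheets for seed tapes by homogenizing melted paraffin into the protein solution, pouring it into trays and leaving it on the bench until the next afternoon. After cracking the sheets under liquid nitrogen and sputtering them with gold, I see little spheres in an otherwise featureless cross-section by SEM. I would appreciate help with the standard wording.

Images like yours come from a crack running through the sheet, followed by a metal coating and a scan that mostly records bumps and hollows. Spheres stand out because of their shape. A paraffin-rich zone lying against caseinate may leave no step at all. You could therefore get this picture even if part of the paraffin had moved to both faces overnight.

Your present data justify this caption: "Paraffin globules are visible in a compact matrix. No layers were distinguished, although surface enrichment on either side cannot be ruled out." Avoid adding that the emulsion was stable.

To say more, prepare another batch with a fat-soluble dye such as Sudan III added to the paraffin before homogenizing. Keep the drying conditions unchanged, and cast a paraffin-free control. Stand a vial of the colored emulsion beside the trays at least until they are dry. A red cap suggests that the lipid is separating.

The most valuable step is to cut cross-sections and inspect them near 200× on a light microscope with differential interference contrast. Check for strongly dyed strips along both edges, comparing with the control to discount halos. Give the tray side equal attention, because its layer can be the thicker one even though paraffin floats.

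Follow up with SEM of each face at around 1000–2500×, visiting several spots. Surface wax can form scattered porous crusts or an irregular covering on protein particles.

Finally, test both formulations for gloss, water contact angle and vapor permeability. Treat differences as secondary evidence, since roughness and the lipid's chemistry contribute. Infrared carbonyl bands won't help, as paraffin has no carbonyl group.

Keep "dispersed" if color spans the section and the faces bear that out. If you find strips as well as spheres, write "partly stratified with some dispersed paraffin." Support for this caution is limited and qualitative, and a good emulsifier like caseinate may well keep your wax dispersed. The sections will tell you.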